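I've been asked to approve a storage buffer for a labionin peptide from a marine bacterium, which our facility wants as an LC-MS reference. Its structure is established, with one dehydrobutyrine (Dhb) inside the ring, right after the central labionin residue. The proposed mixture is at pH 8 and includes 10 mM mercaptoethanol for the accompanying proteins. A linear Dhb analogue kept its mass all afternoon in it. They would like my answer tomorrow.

I can't borrow the analogue's stability. Although I'd instinctively expect the quaternary carbon to protect Dhb, labionin can activate that position, perhaps through distortion. A few warm hours could convert most of a perfectly good standard. The precedent is only one scaffold, so I'll test ours. I'll hold both peptides at 10 µM in this buffer at 37 °C and measure the +78.01 Da fraction after one and five hours. If it climbs only in the cyclic peptide, I'll specify thiol-free storage without condemning the batch.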